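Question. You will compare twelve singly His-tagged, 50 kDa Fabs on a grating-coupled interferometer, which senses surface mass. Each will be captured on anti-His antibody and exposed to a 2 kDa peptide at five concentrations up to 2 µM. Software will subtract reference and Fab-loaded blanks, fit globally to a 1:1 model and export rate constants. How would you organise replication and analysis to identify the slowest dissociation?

Model answer. The pipeline never inspects a reversibly attached layer after exposure. Liquid handling can displace such layers systematically, so replicates repeat the error. Rinsing printed gene-delivery arrays, for example, can contaminate neighbouring spots, possibly by moving vector or cells.

Here, escaping Fab would inflate off-rates and could demote the best binder. In surface plasmon resonance, antigen binding can apparently trigger this escape, beyond the reach of blanks, so suspect it on this instrument too.

Run each Fab once before scheduling repeats. Exclude reference binding and seek concentration-dependent downturns or negative tails. Where present, substitute separate fits, ending association before the downturn and giving dissociation a free offset. Confirm that kd withstands shifted windows, then replicate under the same rules and report all exclusions.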